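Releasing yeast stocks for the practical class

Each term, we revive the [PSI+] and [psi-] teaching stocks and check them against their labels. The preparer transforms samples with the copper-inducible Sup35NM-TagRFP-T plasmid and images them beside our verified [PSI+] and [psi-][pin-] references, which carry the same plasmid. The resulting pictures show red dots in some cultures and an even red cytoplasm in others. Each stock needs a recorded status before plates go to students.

An even red signal is misleading when it comes from Sup35NM-mCherry, whose soluble fluorescent fragments probably mask aggregates in [PSI+] cells. Our plasmid carries TagRFP-T, which does reveal existing aggregates, so the ordinary interpretation applies.

1. Induce stocks and references together with 50 µM copper sulfate, so that their images are comparable.
2. Photograph them once the positive reference has clear dots, because prolonged overexpression encourages new aggregation. Repeat any run in which that reference fails, as you would for any assay.
3. Work out the percentage of fluorescent cells containing dots, since a single cell does not represent a culture. Log rings and rods separately, because they point to new aggregates in [psi-][PIN+] cells.
4. Enter stocks resembling the positive reference as [PSI+] and evenly red stocks resembling the negative as [psi-]. The references show that the assay distinguishes the two states.
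5. Complete the routine independent check. In stocks with a nonsense marker, only the positives should show suppression that is lost after three passages on 4 mM guanidine hydrochloride.
6. Release the stocks whose results match their labels.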